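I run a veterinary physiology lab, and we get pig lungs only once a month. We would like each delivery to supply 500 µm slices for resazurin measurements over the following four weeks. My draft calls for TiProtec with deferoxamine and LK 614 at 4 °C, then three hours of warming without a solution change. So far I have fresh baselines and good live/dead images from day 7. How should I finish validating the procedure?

The customary route is to keep the complete recipe and repeat the staining, but intact membranes can conceal poor metabolism. In human lung slices, these iron chelators can cut recovered activity to about half the chelator-free level by three weeks and a fifth by four, with no penalty apparent at two. That evidence is slim, and pigs may differ, so treat omission as your leading candidate and test it.

For each animal, rest slices overnight and obtain a baseline. Allocate 4 mm punches from one slice randomly to TiProtec with or without both chelators, using 500 µL with 1% penicillin/streptomycin. Leave separate sets refrigerated and undisturbed for 14, 21 and 28 days. Give each its three hours at 37 °C in the storage liquid, then measure triplicates with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12. Express recovery as 100 × (stored signal − blank) / (baseline signal − blank).

Adopt whichever recipe recovers better within animals at day 28. An early check cannot make that decision for you.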